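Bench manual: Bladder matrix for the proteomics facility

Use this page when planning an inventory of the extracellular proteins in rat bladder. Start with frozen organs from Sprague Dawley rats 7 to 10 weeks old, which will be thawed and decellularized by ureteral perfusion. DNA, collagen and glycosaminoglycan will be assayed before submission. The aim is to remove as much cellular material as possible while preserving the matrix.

1. Remove the apex of the thawed bladder before it sees any detergent. Left whole, it fills, and finishes with two to three times as much DNA per wet weight. It also has only a half to two thirds of the collagen, and a quarter to a half of the glycosaminoglycan, of an opened organ.
2. Connect both ureters and confirm that fluid escapes from the cut, so that nothing pools. Use a pump rate of 3 ml/min, the rate at which the benefit is known to hold.
3. Deliver 1% Triton X-100 for 6 hours, then deionized water for 1 hour, then 1% SDS for 2 hours. Don't trade an hour of SDS for a seventh of Triton, which roughly doubles the leftover DNA.
4. Rinse exhaustively, since both detergents interfere with mass spectrometry.
5. On first use, run a few whole organs beside a few opened ones. Assess DAPI staining and wall thickness, and express DNA and collagen per dry weight to remove the influence of hydration. If they match, either will serve. If opening wins, submit only opened preparations.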